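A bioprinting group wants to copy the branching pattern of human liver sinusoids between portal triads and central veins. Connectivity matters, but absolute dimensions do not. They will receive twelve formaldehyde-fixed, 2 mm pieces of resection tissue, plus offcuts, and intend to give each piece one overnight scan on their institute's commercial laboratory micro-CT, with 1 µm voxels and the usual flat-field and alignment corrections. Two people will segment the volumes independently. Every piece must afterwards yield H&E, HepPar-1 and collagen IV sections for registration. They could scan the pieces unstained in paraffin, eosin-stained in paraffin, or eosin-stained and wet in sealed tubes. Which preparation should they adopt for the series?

Sinusoids are several micrometres to about ten across, so 1 µm voxels sample them adequately, provided lumen and hepatocyte plate can be told apart. Connectivity is unforgiving, since a little noise or blur can break a channel or invent a junction. Two people could agree on the same artefact.

Unstained paraffin is attractive because it is stable, sections readily, and causes shrinkage that hardly matters here. But what makes fine structure visible in unstained wax? The approach owes much of its success to phase contrast from coherent synchrotron beams or specially configured laboratory instruments. An ordinary commercial scanner relies mainly on absorption, which differs only modestly between tissue and wax. An overnight scan might show large vessels and still lose the sinusoids, and flat-field and alignment corrections cannot supply missing contrast.

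Does eosin solve that? Its bromine absorbs X-rays, but useful contrast depends on loading far more dye than routine histology uses. Dehydration for embedding can extract some of it. Keeping the tissue wet avoids that loss, but water attenuates more than wax, dye may leach into the lumens, and a few micrometres of overnight movement would blur the branches. Heavy staining, often with acid pretreatment, might also affect the later immunostains.

None of the three is therefore safe to adopt on the description alone. The offcuts allow a choice for about three nights of scanning, without risking the twelve pieces.

I would prepare one offcut each way, as near 2 mm as possible, scan with the intended settings, and carry each through H&E, HepPar-1 and collagen IV. A preparation passes if all three stains work and the segmented lumens and junctions match the registered sections. Adopt unstained paraffin if it passes, otherwise eosin in paraffin, and wet eosin if only that succeeds. If none passes, embed the series unstained and take it to a phase-contrast instrument.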